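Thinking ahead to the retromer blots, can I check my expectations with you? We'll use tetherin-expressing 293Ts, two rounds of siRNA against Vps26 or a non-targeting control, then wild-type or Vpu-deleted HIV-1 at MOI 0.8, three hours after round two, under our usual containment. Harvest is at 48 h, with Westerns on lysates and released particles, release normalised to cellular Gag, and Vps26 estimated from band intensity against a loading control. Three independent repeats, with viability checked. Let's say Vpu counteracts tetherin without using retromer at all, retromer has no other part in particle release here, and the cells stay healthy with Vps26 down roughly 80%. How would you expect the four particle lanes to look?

The roughly 20% of Vps26 that remains could sustain some retromer function, and that would matter if you were using an unchanged blot to argue that retromer is dispensable. Under your assumption, though, there is no requirement to conceal, so 80% and complete depletion predict the same pattern.

I would also consider what the transfection does besides silencing. Lipid and RNA applied three hours before infection could alter entry or provoke some interferon signalling. However, the non-targeting cells receive the same treatment, 293Ts respond weakly to ordinary short siRNAs, and normalising to cellular Gag absorbs modest differences in infection. An artefact would have to be specific to the Vps26 duplex and change release severalfold to rival tetherin, which is unlikely in healthy cells. Residual inoculum could similarly add p24 to the particle lanes, but after ordinary washing it should be small beside 48 hours of production.

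I would expect two strong and two faint particle lanes. Wild-type virus should give similarly strong p24 bands with control and Vps26 siRNA, while Vpu-deleted virus should give similarly weak bands with both. The gap should be roughly severalfold to tenfold or more, depending on tetherin expression, and the normalised wild-type to Vpu-deleted ratio should be essentially unchanged by knockdown. Lysate Gag should be broadly comparable, perhaps with extra mature p24 in the Vpu-deleted samples from tethered virions. In the write-up, describe this as Vpu activity being unaffected by about 80% Vps26 depletion.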